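A fluorescent reporter can dim when a prime editor's DNA-nicking enzyme is merely guided to its gene, with no edit written. Nobody knows why. A control guide that targets nothing misses this loss, so editing looks too efficient. In general, the means of delivering a change can have effects of their own.

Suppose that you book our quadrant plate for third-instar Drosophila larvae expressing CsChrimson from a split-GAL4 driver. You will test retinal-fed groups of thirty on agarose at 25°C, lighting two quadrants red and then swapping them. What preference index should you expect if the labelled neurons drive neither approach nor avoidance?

Answering "zero" assumes that everything needed to deliver the stimulus is inert, and whatever isn't will be credited to the stimulus. Neuronal activation corresponds to the edit, while the light and transgenic background correspond to the enzyme's arrival.

In adult flies, limited evidence shows that empty split-GAL4 controls can be attracted to red light, for unknown reasons, even when empty conventional GAL4 controls aren't. An index of zero can therefore hide avoidance. In larvae we can only suspect an offset, and cannot give its sign.

Please cross both empty hemidrivers, ideally at your line's insertion sites, to the same CsChrimson stock. Match retinal, rearing and illumination, and interleave the groups. Expect neutral neurons to score whatever these larvae score, and report your line's mean minus theirs.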